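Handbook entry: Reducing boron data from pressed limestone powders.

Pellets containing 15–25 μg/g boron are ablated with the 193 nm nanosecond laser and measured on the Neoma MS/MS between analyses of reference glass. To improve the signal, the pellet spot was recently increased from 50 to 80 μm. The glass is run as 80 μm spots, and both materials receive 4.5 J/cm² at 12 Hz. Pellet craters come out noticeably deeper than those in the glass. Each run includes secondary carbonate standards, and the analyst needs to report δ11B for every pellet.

1. Compare the logged diameters. On this instrument, carbonate δ11B reads high when the sample beam is wider than the glass beam. Both are 80 μm here, with the same fluence, repetition rate and mode, so that cause is absent and ordinary bracketing applies.

2. Keep the settings as they are. Deeper craters show that the pellets ablate faster, which is no reason to shrink their spots, because diameter is the quantity that needs to agree.

3. Subtract the gas blank and average the 11B/10B ratios of the glass on either side of each pellet. This average, R_glass, tracks instrumental mass bias and drift.

4. Calculate δ11B = [(R_pellet/R_glass) × (1 + δ_glass/1000) − 1] × 1000, where δ_glass is the accepted value of the glass in ‰. This places the pellets on the conventional scale.

5. Confirm, as in any run, that the secondary standards agree with their accepted values within combined uncertainty. This catches unrelated faults such as skimmer cone deposits.

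6. Report the values with their uncertainties. They need no adjustment for the larger spot.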